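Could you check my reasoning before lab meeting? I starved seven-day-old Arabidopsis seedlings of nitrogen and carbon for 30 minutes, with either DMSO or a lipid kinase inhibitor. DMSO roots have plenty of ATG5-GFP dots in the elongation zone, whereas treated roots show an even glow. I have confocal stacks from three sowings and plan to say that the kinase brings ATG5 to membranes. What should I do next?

Fractionate identically treated roots before naming the step. ATG5 scattered over tiny, stalled membranes can look soluble even while accumulating there.

Homogenize cold without detergent, clear debris, save some lysate, and spin at 137,000 × g for 20 minutes. Blot the fractions, then divide the treated pellet's ATG5/PIP2;7 ratio by the DMSO pellet's ratio, PIP2;7 being your membrane marker. Separately, measure lipidated ATG8 on a 13% gel with 6 M urea.

Less pellet ATG5 with steady totals supports failed recruitment or retention. Retained ATG5 with less lipidated ATG8 suggests a block after membrane association, at or before lipidation.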